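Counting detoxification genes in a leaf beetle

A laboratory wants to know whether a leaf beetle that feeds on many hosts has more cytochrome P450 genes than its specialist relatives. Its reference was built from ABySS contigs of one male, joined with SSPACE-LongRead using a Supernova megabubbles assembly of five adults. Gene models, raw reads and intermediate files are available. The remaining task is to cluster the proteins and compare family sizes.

References like this arise from two different representations of a diploid genome. The contigs may hold each locus once, but megabubbles output holds both haplotypes of phased regions. Scaffolding can install those alleles as separate loci, and pooling probably worsens this. Expect many or most complete BUSCOs to be falsely duplicated, with P450 counts inflated too. The magnitude is known from limited evidence, so measure it before clustering.

Run BUSCO on both inputs, the scaffolds and the annotation, keeping one isoform per locus. If duplication enters with the guide, sequence one beetle, export in pseudohap2 style and take just one pseudo-haplotype.

That file can still contain extra allelic copies. Look for duplicated BUSCOs, regions at half the usual read depth, and length exceeding a k-mer estimate from one individual, excluding scaffolds under 250 bp. Where these indicate haplotigs, run Purge Haplotigs and recheck. Then scaffold again, reannotate and count the families. Retain duplicates supported by read depth, since they may represent a real expansion.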